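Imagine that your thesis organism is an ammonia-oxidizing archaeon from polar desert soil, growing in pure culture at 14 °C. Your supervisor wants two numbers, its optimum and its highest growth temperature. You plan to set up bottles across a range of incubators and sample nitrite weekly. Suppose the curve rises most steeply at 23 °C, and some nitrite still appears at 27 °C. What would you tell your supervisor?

Nitrite tracks biomass during balanced growth, but cells can go on making it for a time at temperatures where they cannot keep multiplying. So what you have so far is evidence of activity.

A cold-adapted soil archaeon can be quickest at one temperature in the first batch, slower there in the second, and slower again in the third. A few degrees warmer, it can nearly stop after a single transfer. We know this from one strain in one medium, and the cause is unsettled. For your isolate, write both numbers in pencil. The optimum could come down by about three degrees.

Now take your triplicates at 23 and 27 degrees. When they reach 600 to 700 micromolar nitrite, transfer twenty percent by volume into fresh medium, and put each back where it came from. Plan initially on three passages in all. Each time, measure the slope of the straight part of the semi-log plot. Cross out any temperature where that slope keeps shrinking, and go cooler if you lose both. The optimum you give your supervisor is the fastest temperature whose slope holds.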